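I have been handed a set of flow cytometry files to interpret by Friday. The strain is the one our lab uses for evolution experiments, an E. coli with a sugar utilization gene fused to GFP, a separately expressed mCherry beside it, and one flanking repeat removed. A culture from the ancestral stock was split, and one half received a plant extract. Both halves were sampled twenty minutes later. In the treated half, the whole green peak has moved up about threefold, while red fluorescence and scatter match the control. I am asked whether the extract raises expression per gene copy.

My first question is whether steady red fluorescence is enough to go on. It would not be after days of selection on the sugar. A duplication can form without repeats and end between the gene and mCherry, and its carriers can then take over while looking normal in red. In that case I would measure the gene itself by qPCR.

But these samples were taken after twenty minutes, which is one generation at most. A rare duplication cannot spread through a culture in that time, and here the whole peak moved. Both halves also came from the same culture, so they began with the same genetic makeup. I can read this as an ordinary physiological response.

I will apply the same single-cell gate to both samples, subtract autofluorescence, and calculate green over red for each cell. Then I will divide the treated median by the control median and report that as the increase in expression per copy. I will note that it comes from one culture and suggest independent repeats to estimate the uncertainty.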